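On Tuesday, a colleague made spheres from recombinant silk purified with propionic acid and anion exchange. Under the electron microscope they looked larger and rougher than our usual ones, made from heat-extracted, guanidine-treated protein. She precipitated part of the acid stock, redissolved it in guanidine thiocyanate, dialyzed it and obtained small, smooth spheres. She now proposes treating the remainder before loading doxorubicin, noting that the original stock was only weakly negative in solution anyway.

Review: She should save the untreated remainder, which may be her better carrier. Weakly negative acid stock can produce spheres with around double the usual negative zeta potential and considerably greater doxorubicin uptake. Guanidine removes the size and texture differences, but whether that tentative loading advantage survives is unknown.

She should compare spheres from treated and untreated stock, measuring zeta potential in 10 mM NaCl. She should then soak 1 mg of each overnight in 1 ml of 25 µg/ml doxorubicin, divide the drug removed from solution by sphere mass, and choose accordingly.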